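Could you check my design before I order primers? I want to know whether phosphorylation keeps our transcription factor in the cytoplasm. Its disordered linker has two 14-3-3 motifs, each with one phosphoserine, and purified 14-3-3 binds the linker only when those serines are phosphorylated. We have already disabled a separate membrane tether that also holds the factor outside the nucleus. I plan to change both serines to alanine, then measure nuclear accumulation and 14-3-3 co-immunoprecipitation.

Go ahead with those alanines. Substitutions within a binding footprint cause confusion when the partner binds without phosphate, as DYNLL1 does, because a damaged contact can be mistaken for a need for phosphorylation. Your 14-3-3 recognises the phosphoserines themselves, so losing that interaction is the intended test. Compare the double mutant and both single mutants with the tether-disabled parent at matched expression. Measure the nuclear-to-cytoplasmic ratio and the 14-3-3 recovered per unit of bait. Reduced binding with increased nuclear signal would support phosphorylation-dependent retention.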